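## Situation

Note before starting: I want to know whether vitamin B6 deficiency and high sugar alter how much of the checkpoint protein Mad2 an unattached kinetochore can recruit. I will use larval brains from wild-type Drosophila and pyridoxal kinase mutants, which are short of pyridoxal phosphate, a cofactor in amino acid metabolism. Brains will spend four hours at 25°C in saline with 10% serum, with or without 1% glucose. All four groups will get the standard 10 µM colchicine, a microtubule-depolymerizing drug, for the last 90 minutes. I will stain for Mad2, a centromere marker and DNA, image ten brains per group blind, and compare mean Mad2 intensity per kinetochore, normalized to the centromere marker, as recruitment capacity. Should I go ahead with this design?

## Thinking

The number you will record is Mad2 fluorescence divided by centromere fluorescence in a colchicine-treated cell. For that to mean recruitment capacity, the drug has to reach the cell, the kinetochore has to lose its microtubules, Mad2 has to reach its plateau, and the marker has to stay constant. Let's see which of those your treatments could disturb.

Could the groups have spent different times in arrest? They might, since B6 shortage can damage DNA and delay mitotic entry. But Mad2 loads within minutes, so after 90 minutes most arrested cells should be near their plateau, and I would let that go. Broken chromosomes don't worry me much either, because fragments without centromeres won't be scored.

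The attachment step is harder to dismiss. Giving every group the same colchicine concentration only helps if it has the same effect in each. From what I know of larval brains, the drug must cross a glial barrier with efflux pumps, and a metabolic mutation or four hours of sugar could plausibly alter its entry, its removal or the stability of the microtubules. The standard dose is good at accumulating mitotic cells, but arrest needs only a few signalling kinetochores. Others could retain short microtubule stubs, allowing dynein to strip their Mad2. Your mean would then fall with capacity unchanged, and Mad2, centromere and DNA staining could not tell you why. Blinding and ten brains would just measure that difference more convincingly. This is a risk, and I can't say it will happen, but it would mimic exactly the result you are seeking.

That leaves the denominator. Centromere staining could shift with treatment, but you will already have both raw channels, so that needs no change in design.

I am fairly confident the design is sound once the kinetochores are shown to be unattached. So first stain tubulin in all four groups at 10 µM and a severalfold higher dose. Then run the comparison at a dose that leaves no kinetochore microtubules in any group and beyond which Mad2 rises no further.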